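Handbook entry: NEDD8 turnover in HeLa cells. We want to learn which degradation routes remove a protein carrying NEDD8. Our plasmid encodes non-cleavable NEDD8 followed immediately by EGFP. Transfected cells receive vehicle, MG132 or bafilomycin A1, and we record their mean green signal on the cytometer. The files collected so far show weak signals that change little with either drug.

Flat readings can arise because NEDD8 attached directly to GFP's N-terminus leaves it nearly dark in mammalian cells, even as protein accumulates.

1. Insert a spacer of about eight residues, which can restore fluorescence while keeping degradation fast.
2. Force accumulation in HeLa with 10 µM MLN7243 for two to three hours, because scarce protein also looks dim.
3. Divide the fluorescence gain by the fusion's band intensity gain on a GFP blot. Compare with a bright, destabilized GFP blotted alongside, and redesign if yours is severalfold dimmer, since rescue isn't guaranteed.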